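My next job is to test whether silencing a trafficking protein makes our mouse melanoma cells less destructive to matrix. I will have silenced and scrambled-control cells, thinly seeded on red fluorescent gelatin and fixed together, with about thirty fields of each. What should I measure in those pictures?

Spots in open gelatin can change far more than spots beneath each degrading cell, at least in one mouse melanoma line. Looking only under my cells could therefore miss most of the effect, and pooling would blur it. I need two numbers: underlying spots ÷ degrading cells, and outside spots ÷ cell-free area. A trafficking protein makes vesicle delivery tempting, but footprints are possible too, so I won't propose secretion before tracking cells on this gelatin and assaying their conditioned medium. I'll add a cell-free coverslip and report both numbers if outside spots exceed it.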